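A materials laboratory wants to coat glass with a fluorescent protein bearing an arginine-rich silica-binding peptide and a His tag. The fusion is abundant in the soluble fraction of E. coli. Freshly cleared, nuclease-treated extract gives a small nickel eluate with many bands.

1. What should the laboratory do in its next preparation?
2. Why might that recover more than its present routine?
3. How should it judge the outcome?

1. Mix the uncentrifuged lysate with sarkosyl at 0.2% for 15–18 hours at room temperature. Then clarify, load and wash, elute with imidazole plus 0.2% sarkosyl, and dialyze.
2. Positively charged fusions can be soluble yet pass through the resin, possibly because their tags are hidden. Digesting nucleic acids may not fix this. The mild detergent treatment can improve binding while preserving the fold.
3. Few scaffolds have been tested, so process an untreated portion too. Blot both flow-throughs and washes, and compare purity, target yield and fluorescence per mole after dialysis.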